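A microbiologist would naturally assume that rinsing a seedling's root removes only stray bacteria. Yet clumping Bacillus strains build thick films that shear off in the rinse, so counts from washed roots underrate some excellent colonizers. Any preparation can mislead like this when the thing being measured leaves with the waste.

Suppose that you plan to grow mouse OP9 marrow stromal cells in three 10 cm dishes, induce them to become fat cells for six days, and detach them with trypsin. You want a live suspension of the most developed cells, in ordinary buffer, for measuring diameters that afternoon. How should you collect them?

Collecting means deciding what to throw away, and whatever travels with that portion vanishes from the result. Fat cells from tissue float, so the tempting choice is to spin and skim. The pellet would then be your rinse water, and the cells in it your lost biofilm. You could recover almost nothing and blame the induction. Unlike rinsing, however, skimming cannot be improved by a lighter touch, because the cells may never rise.

Cultured fat cells can sink or float, and nobody knows why cultures differ. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floating ones. With six-day OP9, expect all stages in the pellet, about 7–40 µm across, including many above 35 µm.

Save an unspun aliquot, spin the rest gently, and examine pellet, liquid and surface before discarding anything. Compare counts and diameters with the aliquot, especially above 30 µm. If a floating layer forms, harvest and wash it. Otherwise separate gently by size, for example with a micropillar array, which steers large cells into their own outlet.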